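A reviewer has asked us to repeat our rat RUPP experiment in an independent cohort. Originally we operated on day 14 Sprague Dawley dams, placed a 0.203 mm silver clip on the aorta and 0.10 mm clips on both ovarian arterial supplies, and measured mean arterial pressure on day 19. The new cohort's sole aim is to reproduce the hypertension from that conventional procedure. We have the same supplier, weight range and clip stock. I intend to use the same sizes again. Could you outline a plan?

Keep the 0.203 mm clip. Its size becomes a problem when an experiment requires a specified moderate fall in aortic flow at placement, because customary gaps are nearly occlusive at that moment. Such work needs a wider gap calibrated with a flow probe. Your aim is to reproduce the conventional procedure's hypertension, so the original gap is the correct one and no resizing pilot is needed. A wider clip might not raise pressure in the same way.

1. Fix day 19 mean arterial pressure as the primary outcome. Choose group sizes from the variability in your first cohort and the smallest difference you need to detect, allowing for losses.
2. Write down the original exclusion rules and humane endpoints, then randomize dams to RUPP or sham surgery.
3. Check the stored clips against their spacers as you normally would, and discard any that are bent.
4. On day 14, use the same approved anesthesia and analgesia. Place the aortic clip below the renal arteries and above the iliac bifurcation, then put the 0.10 mm ovarian clips in their previous positions. Give shams the same exposure without constriction.
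5. Examine hindlimb function during recovery and daily thereafter. Expect paraplegia after somewhat fewer than one in ten operations, and apply your humane endpoints promptly.
6. On day 19, measure pressure with the same equipment and conditions as before, keeping the operator blind to group where possible.
7. Count live and resorbed fetuses. The full procedure can cost more than half of a litter, so allow for that if you need tissue.
8. Compare RUPP with sham using the dam as the unit of analysis. Give the pressure difference, its confidence interval and all exclusions.

In the revised methods, list the clip gaps and positions and describe the operation as conventional RUPP with severe aortic restriction.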